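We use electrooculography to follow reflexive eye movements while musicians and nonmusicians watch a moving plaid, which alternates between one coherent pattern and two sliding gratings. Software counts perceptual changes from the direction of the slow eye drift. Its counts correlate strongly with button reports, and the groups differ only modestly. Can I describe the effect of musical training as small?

Each count combines the real changes your software caught with spurious ones from noise. Steady false alarms inflate low rates, while proportional misses deflate high ones, so your gap is probably understated despite the correlation.

Record both groups watching unambiguous, scheduled direction changes at various rates. Fit measured rate = h × true rate + f. If both groups give the same line, divide your gap by h. Otherwise, correct each separately as (measured rate − f)/h. Evidence for compression comes from just one rivalry detector, so let your own fit decide.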